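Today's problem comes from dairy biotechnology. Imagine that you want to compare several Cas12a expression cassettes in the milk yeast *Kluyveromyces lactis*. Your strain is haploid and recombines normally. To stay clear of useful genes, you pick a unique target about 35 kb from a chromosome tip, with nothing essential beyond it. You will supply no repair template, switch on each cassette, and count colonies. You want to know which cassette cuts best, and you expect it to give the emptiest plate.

An empty plate needs two things: the enzyme must cut, and the cut must kill. Test the second before you use it to measure the first.

Here is why. In recombination-proficient *S. pombe*, nearly every cell survives efficient cutting beside gal1, about 50 kb from a dispensable end. That happens in unique sequence, without a donor or telomere seed. Survivors lose about 20 kb inward and join a repeat there to another copy, and that recombination is probably what rescues them. The result belongs to that fission yeast site, so for your yeast we need a check.

First, search tens of kilobases on both sides of the target for repeats. A unique target can still have repeats within reach. Favor a position with an essential gene between the cut and the nearest repeats, and no adjoining telomere sequence.

Second, and this matters most, induce an enzyme you know is active at that position, and measure cutting and survival from the same culture. Take early DNA samples for qPCR across the site, normalized to an uncut locus. Count colonies with and without inducer, including no-enzyme and no-site controls.

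Third, read the two together. If counts fall sharply only when enzyme and site are both present, survival is usable. If you see little cutting, you have no answer yet, because rejoined sites look uncut, so check induction and repeat. If most sites are cut and plating stays near normal, survival fails here. That tells you to change the assay, without telling you how the cells repaired.

Fourth, if it fails, move to an internal site and check again. If you must stay, use a Southern blot, or put a marker immediately distal to the cut, induce without selection, and replica-plate to score its loss against a no-enzyme control. Keep the marker close, because one beyond a distal repeat could be retained.

Finally, calibrate your chosen plate readout against measured cutting, and then rank the cassettes.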